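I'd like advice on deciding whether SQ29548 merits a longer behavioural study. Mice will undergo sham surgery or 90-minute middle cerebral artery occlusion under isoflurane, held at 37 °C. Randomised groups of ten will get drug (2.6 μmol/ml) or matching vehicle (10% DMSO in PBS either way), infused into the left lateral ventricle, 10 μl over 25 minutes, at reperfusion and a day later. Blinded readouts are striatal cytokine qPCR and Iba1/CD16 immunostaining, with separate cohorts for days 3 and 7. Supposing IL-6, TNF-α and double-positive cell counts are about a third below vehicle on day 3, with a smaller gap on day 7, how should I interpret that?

My first thought is that DMSO could itself dampen inflammation, and 10 μl is a substantial volume for a mouse ventricle. But both groups get the same solvent, volume and schedule. To create a one-third gap, DMSO would have to act very differently alongside the drug, and I see no reason to expect that. It is more likely to shift both baselines.

Next I wonder what the markers assume. Reading Iba1 as microglia works in intact brain, where few blood-derived cells enter. Ischaemic striatum contains infiltrating macrophages that also carry Iba1 and CD16. Similarly, bulk qPCR reflects expression per cell only when tissue composition is stable, whereas a smaller infarct could lower both readouts. That could account for much of the difference, but it would still be a drug benefit, so it limits only the mechanistic claim.

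I would interpret your result as SQ29548 reducing early post-ischaemic inflammation, including activated microglia/macrophage numbers, relative to vehicle. The smaller day 7 gap fits dosing having ended on day 1 and the cytokine response subsiding, so it neither undermines the effect nor shows lasting benefit. I would proceed to the behavioural study, keeping the same vehicle and adding infarct volume.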